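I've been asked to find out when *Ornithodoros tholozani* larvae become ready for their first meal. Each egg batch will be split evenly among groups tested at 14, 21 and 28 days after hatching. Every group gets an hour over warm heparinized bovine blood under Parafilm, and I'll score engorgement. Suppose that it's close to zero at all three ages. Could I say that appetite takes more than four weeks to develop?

Differences between mothers are the obvious objection, but splitting every batch across the ages balances those.

What bothers me is that I'd be inferring hunger from success at a mechanical task. An animal that isn't built for the task fails whether it's hungry or not. If it can't grow until it has eaten, waiting is unlikely to help, and the same obstacle will flatten the whole time course.

My task is attaching to a film and drawing blood through it. These larvae don't readily do that, and the likely reason, though it's unproven, is their size. So I'd underestimate readiness at each age, and might describe a long fasting period that was really a product of my apparatus.

In fact, larvae of 14–32 days will engorge if they're immersed directly in blood overnight, and most survive it. All three of my ages qualify. I'll pilot a few 1.5 mL conical tubes, with five larvae in 100 µL of blood in a 35°C bath, then use the same number of hours for every age. My claim will have to be about engorgement under immersion, which may differ from readiness to bite a host. After each night I'll draw off the blood, wash three times with phosphate-buffered saline, dry the larvae on tissue, count the fed and the dead, and move each fed one to its own breathable tube.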